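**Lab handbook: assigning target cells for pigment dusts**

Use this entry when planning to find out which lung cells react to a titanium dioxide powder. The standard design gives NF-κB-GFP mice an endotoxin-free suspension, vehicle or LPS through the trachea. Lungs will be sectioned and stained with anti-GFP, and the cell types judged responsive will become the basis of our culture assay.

The customary readout lists the stained cells and dismisses the rest, but it can miss responders. With a sterile particle, reporter staining can stay blank at an inflammatory dose while LPS controls stain well, so check each new powder.

1. Pick the harvest from a time course, since timing may differ between materials.
2. Count lavage neutrophils and measure spare-lobe Cxcl1 and Cxcl5 in every stained mouse. These reveal inflammation independently of GFP.
3. Read the controls first. Blank LPS slides call for troubleshooting the stain. If the powder raises nothing at all, revisit delivery, dose and timing.
4. If inflammation rises without staining, or step 2 is impossible, purify type II cells and macrophages for qPCR of Cxcl1, Cxcl5, Tnf and Il1b. Purification ties each signal to its source. If the powder stains above vehicle, use the images alongside qPCR.
5. Normalise for input by subtracting the mean Actb and Hprt Ct from each target Ct. Fold induction is 2^(−ΔΔCt), with ΔΔCt being exposed minus vehicle ΔCt within a population.
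6. Build the culture assay around the populations that induce these genes.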